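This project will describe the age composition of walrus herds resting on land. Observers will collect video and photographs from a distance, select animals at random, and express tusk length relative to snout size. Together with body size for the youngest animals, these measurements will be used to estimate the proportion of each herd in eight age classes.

A quick tally from one attractive image apiece would make herds look too young, because unnoticed tilt shortens tusks. Analysts will instead inspect many frames per walrus and measure the view with the tusk closest to perpendicular to the camera's line of sight. Expect this to move roughly a third of fine assignments but few broad ones. Those expectations rest on little evidence, so a subsample will be scored both ways. Isolated photographs will be summarized as 0–2, 3–5 and 6+ years, with their probable downward bias stated.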